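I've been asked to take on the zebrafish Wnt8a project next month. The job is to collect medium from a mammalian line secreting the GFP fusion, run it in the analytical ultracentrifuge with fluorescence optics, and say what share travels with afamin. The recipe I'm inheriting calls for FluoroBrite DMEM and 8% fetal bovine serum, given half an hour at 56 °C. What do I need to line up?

I need untreated serum first. Afamin comes from the serum, and heating can leave too little of it functional for a lipidated Wnt. If I just follow the recipe, a small bound share might reflect our medium preparation, and I could wrongly blame Wnt8a. I don't know that this fusion responds to heating, so I'll find out.

I'll split one lot, give half the usual treatment, and condition matched dishes side by side, with nonexpressing cells for each serum. The samples will run at 42,000 rpm and 20 °C, unconcentrated and free of detergent. After fitting c(s) and correcting for viscosity and density, I'll identify the complex by its loss on afamin immunodepletion and divide its area by the total. Fast material stays in that denominator, and I won't call it inactive just because it is big.

If the shares match, I'll keep the inherited recipe. If heating lowers the share, I'll switch to unheated serum. If I get only one slot on the instrument, it goes to the unheated medium.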